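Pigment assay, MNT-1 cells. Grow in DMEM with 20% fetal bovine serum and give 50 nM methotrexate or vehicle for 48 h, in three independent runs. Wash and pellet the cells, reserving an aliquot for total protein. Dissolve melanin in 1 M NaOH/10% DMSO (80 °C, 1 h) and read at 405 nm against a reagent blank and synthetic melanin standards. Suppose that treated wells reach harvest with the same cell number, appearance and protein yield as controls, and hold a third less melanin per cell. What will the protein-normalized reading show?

Methotrexate can arrest or sicken cells at this dose, which could change protein per cell and distort your ratio. To hide a one-third loss of melanin, though, protein per cell would also have to fall by a third. Your matching cell counts and protein yields exclude that.

Stray colour is another possibility, since methotrexate is yellow in alkali and the medium contains phenol red and serum pigments. Even if all the drug in 2 mL ended up in a 200 µL extract, it would add roughly a few thousandths of an absorbance unit at most, and washing removes most of it along with the medium. The blank covers the NaOH, DMSO and plate. Hot alkali alters melanin somewhat, but should do so proportionally in both groups, while background from dissolved cells is small beside the heavy pigment of MNT-1. Your protein aliquot is taken before that treatment.

The protein-normalized reading should therefore be about a third lower in treated cells, at roughly 67% of vehicle, reflecting the real reduction in melanin per cell.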